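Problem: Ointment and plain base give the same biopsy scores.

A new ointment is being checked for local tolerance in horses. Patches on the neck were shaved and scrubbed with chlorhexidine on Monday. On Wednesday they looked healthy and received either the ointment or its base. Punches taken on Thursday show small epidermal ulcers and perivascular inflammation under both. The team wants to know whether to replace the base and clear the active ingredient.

Likely cause: Shaving and scrubbing can leave horse skin microscopically ulcerated and inflamed for days, however healthy it looks. Both patches had that preparation, so these slides neither convict the base nor clear the active ingredient, whose effects could be hidden among existing ulcers.

Check: Repeat the schedule and biopsy a prepared patch that receives no product, along with untouched skin from the same horse. Have the slides read blind, with separate scores for epidermis, papillary dermis and reticular dermis. If the product-free patch is similarly ulcerated and the untouched skin is intact, preparation is the likely source.

Fix: Clip gently before applying anything, handle all application sites alike, and leave any shaving until just before biopsy, when inflammation has little time to develop. This remedy is unproven, so confirm with a few pilot punches that it preserves the epidermis. Do not rely on an extra day's rest, because the healing time is unknown.

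Reporting: Blame a product only for ulceration beyond the preparation background. For the current run, record epidermal tolerance as undetermined.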